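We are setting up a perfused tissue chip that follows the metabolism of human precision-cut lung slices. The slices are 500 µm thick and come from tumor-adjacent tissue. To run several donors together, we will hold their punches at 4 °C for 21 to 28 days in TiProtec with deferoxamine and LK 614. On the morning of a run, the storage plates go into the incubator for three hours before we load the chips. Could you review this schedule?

Make one change before banking anything: leave out deferoxamine and LK 614. These iron chelators protect many cells against cold, but lung slices stored this long and warmed in the same solution can recover much less metabolic activity with them. Allow for a roughly twofold penalty at three weeks and fivefold at four. The loss precedes loading, so a chip will not avoid it, and your staggered storage could make it look like donor variation.

The evidence is thin and rests on Alamar Blue, so confirm the choice on your instrument.

1. Rest slices overnight in culture medium and record each donor's fresh baseline.
2. Randomize punches from the same slice to TiProtec with or without chelators.
3. At days 21 and 28, warm them in that solution for three hours at 37 °C.
4. Measure triplicates on the chip and with Alamar Blue, dividing each blank-corrected signal by its blank-corrected baseline.

Do not substitute live/dead imaging, which can look alike in both groups. Run earlier if possible, because even chelator-free slices lose about half their activity over four weeks.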